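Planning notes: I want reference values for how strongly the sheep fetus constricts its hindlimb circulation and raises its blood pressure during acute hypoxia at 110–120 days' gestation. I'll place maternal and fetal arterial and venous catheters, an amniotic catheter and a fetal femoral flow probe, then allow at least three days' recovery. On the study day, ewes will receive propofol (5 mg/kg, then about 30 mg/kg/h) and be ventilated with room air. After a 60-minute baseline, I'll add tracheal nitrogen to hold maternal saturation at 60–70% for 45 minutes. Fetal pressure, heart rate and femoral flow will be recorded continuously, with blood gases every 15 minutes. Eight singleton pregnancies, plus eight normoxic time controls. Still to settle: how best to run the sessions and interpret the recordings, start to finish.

Let's follow the fetus through the session. After three days' recovery, it should have a working, though still maturing, defence against hypoxia. Its carotid bodies detect falling oxygen, the brainstem drives sympathetic constriction of the hindlimb, and catecholamines sustain that constriction as pressure rises.

Then we induce the ewe. Propofol is lipophilic and reaches the fetus within minutes. By the time we add nitrogen, the fetus has had an hour's exposure, with the infusion still running. Propofol depresses carotid chemoreception and sympathetic outflow and relaxes vessels, so it acts on the very pathway we want to measure. Could the exposure be too small to matter? Fetal concentrations are lower than maternal ones, but 30 mg/kg/h is a full anaesthetic dose, and even partial suppression spoils a reference value. Our normoxic controls won't reveal this, because their reflex is never challenged.

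The fetus may also become hypoxaemic during that first hour. A recumbent, anaesthetised ewe on room air readily develops atelectasis, and any maternal hypotension reduces uterine flow. That could shift our baseline, although blood gases and maternal pressure would at least expose it.

As planned, we should expect markedly blunted or absent femoral constriction and little or no pressure rise, despite convincing hypoxaemia. We couldn't attribute that to immaturity or use it as a normal reference.

So we should study the ewes awake, standing in a familiar pen near a companion, ideally about five days after surgery. We deliver nitrogen through a tracheal catheter placed at surgery, or use a hood. We keep the 60-minute baseline and 45-minute challenge, aim for a fetal PaO2 of roughly 10–13 mmHg with stable CO2, add an early blood gas, and record recovery. We report changes in amniotic-corrected pressure and femoral resistance, calculated as arterial minus venous pressure divided by flow. If anaesthesia is unavoidable, we need to validate another regimen against conscious animals.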